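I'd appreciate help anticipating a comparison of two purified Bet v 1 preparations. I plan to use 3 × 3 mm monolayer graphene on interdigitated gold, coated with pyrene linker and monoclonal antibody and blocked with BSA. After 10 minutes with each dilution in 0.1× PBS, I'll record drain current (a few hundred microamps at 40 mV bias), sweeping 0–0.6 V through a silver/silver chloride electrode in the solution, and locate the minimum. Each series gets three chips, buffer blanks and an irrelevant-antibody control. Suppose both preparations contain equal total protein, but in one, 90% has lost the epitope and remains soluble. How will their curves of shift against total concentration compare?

The shift follows captured protein, and one preparation supplies a tenth as much bindable Bet v 1 at each total concentration.

Depletion and slow binding could distort the curves. At roughly 10¹¹–10¹² sites per cm², the chip holds 15–150 fmol, compared with 100 fmol in an assumed 100 µL at 1 nM. Protein diffuses only about 0.3 mm in ten minutes, so low concentrations may not equilibrate. However, both limits depend on active concentration, so with matched volumes and timing they affect the preparations alike and preserve their ratio.

The inactive protein could also adsorb nonspecifically. It would have to rival specific capture, which is unlikely at nanomolar levels on a blocked surface with only a ninefold excess. The irrelevant-antibody chips would reveal it at higher doses.

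Screening, with a Debye length near 2.4 nm, reduces the signal equally for both because the captured species is the same.

The damaged preparation should therefore give the same curve displaced about tenfold towards higher total concentration, or one log unit. Its shift will be about a tenth as large in any linear region, and it will reach the same plateau if the series extends far enough. The midpoint ratio measures relative active content, although neither midpoint need equal the dissociation constant.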